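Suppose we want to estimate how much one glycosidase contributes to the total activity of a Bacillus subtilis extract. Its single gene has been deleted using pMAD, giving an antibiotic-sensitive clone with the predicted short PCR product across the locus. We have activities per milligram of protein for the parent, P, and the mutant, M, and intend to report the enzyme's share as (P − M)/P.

That formula assumes the mutant has no copies of the gene, so consider where copies can remain. The plasmid integrates, excises and is lost, and during construction a clone can also acquire the target at another locus. Therefore:

Total copies = native copies + copies elsewhere.

The short product shows that the first term is zero. Antibiotic sensitivity concerns a vector marker, which appears in neither term. The parent's copy number sets the second term to zero only before construction. That term is now unmeasured, and an expressed copy could raise M and shrink the estimated share.

Testing the sum requires an assay that ignores location. Choose two PCR primers wholly within the deleted sequence, matching no paralog. Require a product from the parent, none from a no-template reaction, and a product from an unrelated locus in the mutant DNA. A blank mutant lane then shows that the tested segment is absent throughout the genome. Use M only if the clone passes.

Displaced copies are only briefly documented, with frequency and expression unknown, so test each clone directly.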